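A polymer chemist would ordinarily assume that poly(lactic acid) crystallizing at 95 °C takes its disordered form, as the pure polymer does. With enough plasticizer it takes the ordered form, so the customary reference heat is too small and crystallinity comes out too high. A conversion valid for one composition silently attributes that composition's properties to another.

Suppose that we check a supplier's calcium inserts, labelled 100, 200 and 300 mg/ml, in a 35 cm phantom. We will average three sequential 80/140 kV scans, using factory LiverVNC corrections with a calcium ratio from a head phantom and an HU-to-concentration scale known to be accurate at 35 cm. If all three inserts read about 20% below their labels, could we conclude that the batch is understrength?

Match the parts before answering.

| Polymer | CT |
|---|---|
| Pure polymer | Iodine |
| Plasticized blend | Calcium |
| Temperature rule | Size correction |
| Inflated crystallinity | Understated concentration |

Correctly made inserts would give this result, so we could reject a good batch. The correction raises calcium's dual-energy ratio too much, leaving residual calcium and losing about a fifth of the concentration. Unlike the chemist, we cannot just substitute a better number, since entering a body-sized ratio with the correction on counts size twice.

Remember that the ratio rises with size in sequential scans but falls in split-filter scans, where abdominal results can saturate high or low. Measure the trend first, by fitting low-energy against high-energy HU for trusted standards at 20 and 35 cm. Switch the iodine correction off, enter the 35 cm slope, recalibrate at that size, and only then judge the batch.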